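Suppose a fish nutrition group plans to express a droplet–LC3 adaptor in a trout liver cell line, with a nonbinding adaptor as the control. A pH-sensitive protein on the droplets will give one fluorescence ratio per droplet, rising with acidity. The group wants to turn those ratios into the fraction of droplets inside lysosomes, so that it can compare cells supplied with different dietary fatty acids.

Every imaged droplet is either enclosed or free. Let f be the enclosed fraction, and let s and b be the fractions of enclosed and free droplets exceeding a cutoff. The overall passing fraction is

p = fs + (1 − f)b,

which rearranges to

f = (p − b)/(s − b).

Reading p as f assumes that s is near one and b near zero. Tethering dims lysosomal acidity signals in HepG2 cells. If that reflects a higher pH, and if trout cells behave alike, s will drop and p can understate f.

To obtain s and b in each condition, image live cells with tagged LAMP1 and a neutral lipid stain, separately from the reporter. One cutoff to try is the 99th percentile in neutralized cells. Wrong enclosure calls corrupt the estimate, and noise grows sharply as s approaches b.

Exported droplets appear in no term. Tethered HepG2 cells expel triglyceride, so assay it in cells and medium here too.

Accept p when s is near one throughout and export is negligible. If s is low, try counting enclosure directly before turning to the formula.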